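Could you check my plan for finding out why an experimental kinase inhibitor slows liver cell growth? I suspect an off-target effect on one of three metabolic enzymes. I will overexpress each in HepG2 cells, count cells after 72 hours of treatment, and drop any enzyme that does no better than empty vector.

A genuine target can rescue growth in one host and fail in another. Extra ferredoxin shields Hap1-defective yeast from copper, but repairing Hap1 suppresses this. In Hap1-proficient W303 yeast, weakening ferredoxin reveals the role that overexpression misses. I can't say whether your cells hide anything comparable, so test each construct against vector in HepG2 and a second line, such as Huh7, at doses slowing each moderately. Also partially knock down each enzyme in HepG2 and look for sensitization at a barely inhibitory dose. Carry all three candidates through both checks.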